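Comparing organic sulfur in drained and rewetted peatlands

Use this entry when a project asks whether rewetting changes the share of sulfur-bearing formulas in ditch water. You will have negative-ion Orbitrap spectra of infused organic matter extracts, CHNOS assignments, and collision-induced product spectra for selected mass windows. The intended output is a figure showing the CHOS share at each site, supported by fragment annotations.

1. Recalibrate on CO₂ and H₂O losses, since matching needs accurate masses. Retain unassigned peaks.
2. Before applying any formula filter, match every precursor-product difference in each window to thousands of negative-ion reference losses, including P, Cl and F losses, within ±0.0002 Da. Some CHOS assignments in such water match these, and filtering would hide the challenge to your sulfur count.
3. Compare elements for strong, well-fragmented precursors first, because weak ones reveal little.
4. Check that nearly intact precursors match little, which argues against wholesale coincidence.

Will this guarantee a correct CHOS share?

No. Evidence for these conflicts is sparse, and they could reflect overlapping ions, wrong formulas or chance. Peaks that you never fragmented remain untested.

5. Where conflicts recur, try reassignment with the three elements allowed, or higher resolution. Require independent confirmation before naming a new element, since a match isn't proof.
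6. Keep agreeing formulas, list sparsely matched ones as inconclusive, and show repeatedly contradicted ones as an uncertain portion of each site's share.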